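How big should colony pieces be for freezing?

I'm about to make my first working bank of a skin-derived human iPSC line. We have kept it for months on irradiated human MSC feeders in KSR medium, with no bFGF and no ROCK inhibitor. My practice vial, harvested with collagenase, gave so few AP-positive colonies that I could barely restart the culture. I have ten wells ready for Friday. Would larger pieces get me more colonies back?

Accepted answer: Try going all the way down to single cells. Keeping pieces intact is sound advice in many systems, but with your feeders and medium, an Accutase suspension can give more colonies, even without ROCK inhibitor. Sheer numbers probably help offset the poor survival of each cell.

After a PBS wash, give each six-well culture 1 ml of Accutase at 37°C until it disperses easily, starting with roughly nine minutes. Pipette gently, add 4 ml of medium, strain, count and spin (200 × g, five minutes). Freeze one well per vial in your normal DMSO mix.

Thaw onto new MSC feeders and resist adding bFGF as a boost. On those feeders it makes single cells recover worse.

There isn't much evidence on how large the gain is, so test a vial of each kind before using all your wells. Plate triplicates, count undifferentiated AP-positive colonies around day 12, and divide the average by the fraction of the vial each well got. Recheck markers and karyotype too, as abnormal clones can be selected.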